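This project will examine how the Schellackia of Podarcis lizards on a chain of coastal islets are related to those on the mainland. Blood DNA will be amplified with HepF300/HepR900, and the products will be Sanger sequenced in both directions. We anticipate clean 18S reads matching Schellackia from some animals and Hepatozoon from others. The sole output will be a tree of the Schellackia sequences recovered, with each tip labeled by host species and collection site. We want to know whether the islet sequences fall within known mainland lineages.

A Sanger trace arises from the pool of molecules amplified in a PCR, and it need not show every parasite that was in the blood. A few Podarcis co-infections show that these primers can return a clean eimeriorinid sequence, such as Schellackia, from a lizard that also has Hepatozoon. That matters when reads are used to count infections or to call an animal singly infected. Such work has to leave Hepatozoon undetermined and retest the extract by melt-curve qPCR.

Our only output is a tree of the sequences we recover. A clean Schellackia read shows that this parasite is present, and the sequence belongs in the same place on the tree whether or not Hepatozoon shared its host. One sequenced PCR per animal is therefore enough, and the analysis will follow the ordinary steps.

1. Include a blank and a positive control in each PCR batch, and repeat any batch in which either fails.

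2. Trim primers and poor-quality ends, assemble the forward and reverse reads, and inspect disagreements in the chromatograms. Resequence products that are unreadable.

3. Search each consensus against a public database, and retain those that match Schellackia.

4. Collapse identical sequences into haplotypes, keeping the host species and sites associated with each.

5. Align the haplotypes with mainland Schellackia references, related eimeriorinids and a suitable outgroup. Remove regions that cannot be aligned with confidence.

6. Select a substitution model and infer a maximum-likelihood tree with 1,000 bootstrap replicates.

7. Label the tips by host and site, and deposit the sequences.

Islet haplotypes that fall inside a well-supported mainland lineage will be assigned to it, and the others will be reported as distinct or unresolved according to their branch support. All clean Schellackia sequences will go into the analysis without further testing of the extracts.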